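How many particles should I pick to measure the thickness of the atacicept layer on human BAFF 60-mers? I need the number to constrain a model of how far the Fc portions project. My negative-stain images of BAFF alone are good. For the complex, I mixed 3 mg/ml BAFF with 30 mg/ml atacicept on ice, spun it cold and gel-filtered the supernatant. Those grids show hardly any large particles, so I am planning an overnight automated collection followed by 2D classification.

The usual answer to sparse grids is to collect more images, but that cannot recover complex removed before the column. This pair precipitates almost completely on ice, so your spin probably took away the particles you want to measure, and the survivors may be unrepresentative.

Remake the sample at the same concentrations in 20 mM HEPES pH 8.2, 130 mM NaCl. Confirm that a chilled aliquot clears on warming before blaming permanent crosslinks. After an hour on ice, spin at 4°C, keep the pellet and dissolve it in that buffer at room temperature. Gel-filter on Superdex 200 Increase with the column, buffer and collector also at room temperature. Keep the early fractions off ice, check for both proteins by SDS-PAGE, and stain at about 20 µg/ml with 2% uranyl formate.

Then calculate the thickness as (coated diameter − bare diameter) / 2. Diameters near 340 and 220 Å imply about 60 Å. Those sizes rest on limited imaging, so measure your own, adding isolated particles until independent subsets agree.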